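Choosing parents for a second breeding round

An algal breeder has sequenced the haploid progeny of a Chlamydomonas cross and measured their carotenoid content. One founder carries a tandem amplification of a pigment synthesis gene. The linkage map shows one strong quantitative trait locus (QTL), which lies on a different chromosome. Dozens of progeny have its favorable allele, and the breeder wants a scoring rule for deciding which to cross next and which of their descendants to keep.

A score built from mapped markers would ignore the amplification, possibly discarding useful gain. Tandem arrays can change length within a single cross while neighboring markers stay the same. Progeny with identical ancestry then differ in dosage, and the scan may miss its contribution.

Before ranking anything, estimate each phenotyped line's copy number as mean deduplicated coverage of the repeat divided by coverage of its single-copy flanks. Use the culture harvested for pigment where possible. Code the major QTL as g = 0 or 1, and fit:

pigment = a + b × copies + c × g + d × copies × g.

An extra copy is worth b in one background and b + d in the other. Obtain confidence intervals for both, and base selection on the background being bred. Refit with copies as categories to see whether the benefit levels off.

If dosage matters, select on measured copies together with QTL genotype, and recount before crossing. Flanking markers are an adequate substitute only where progeny counts match those of the corresponding founders.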